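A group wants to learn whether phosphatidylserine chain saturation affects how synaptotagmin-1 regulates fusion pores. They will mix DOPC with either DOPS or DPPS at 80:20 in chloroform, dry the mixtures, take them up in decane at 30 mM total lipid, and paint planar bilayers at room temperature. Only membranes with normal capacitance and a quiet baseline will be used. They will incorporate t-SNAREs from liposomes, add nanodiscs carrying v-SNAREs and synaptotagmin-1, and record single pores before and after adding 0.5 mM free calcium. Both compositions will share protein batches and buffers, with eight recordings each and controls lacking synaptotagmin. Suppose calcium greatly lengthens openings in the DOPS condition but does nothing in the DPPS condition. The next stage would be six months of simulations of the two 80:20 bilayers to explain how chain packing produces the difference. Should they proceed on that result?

Shared protein batches and buffers make a faulty reagent an unlikely explanation, particularly as the same proteins respond in DOPS. The controls lacking synaptotagmin test whether calcium acts directly on the lipids or SNAREs. Eight recordings per condition could establish a large contrast, provided they come from separate membranes. The electrical difference may therefore be quite real, but the simulations also assume that both membranes contain 20% phosphatidylserine.

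That proportion is known only for the chloroform mixtures. A painted bilayer forms by thinning from a decane solution and remains connected to a reservoir of it, so its composition depends on which lipids dissolve and enter the film. DOPC and DOPS are fluid well below room temperature and disperse readily. DPPS has saturated chains, a charged headgroup and a hydrated melting temperature above 50°C, and it is likely to dissolve poorly in decane at room temperature. At a nominal 6 mM, much of it could stay on the vial or remain in aggregates that never enter the bilayer.

The remaining DOPC would still form a quiet membrane with normal capacitance, so the acceptance criteria would not detect the loss. SNAREs could still open pores in it. Synaptotagmin, however, needs anionic lipid for effective calcium-dependent membrane binding, and the t-SNARE liposomes cannot be assumed to supply enough. A membrane short of phosphatidylserine would thus give exactly the proposed result. Packing effects, including segregation of DPPS into gel domains, remain possible, but these recordings cannot distinguish them from simple absence. Six months could be spent explaining a bilayer that never existed.

The group should not begin the simulations on this result. Depletion is unproven, but it is plausible enough to justify first measuring the surface charge of bilayers painted in the same way, for example by nonactin conductance at low ionic strength, calibrated against pure DOPC and a DOPS series. Comparable charge in the two 80:20 preparations would support proceeding. If the DPPS membranes resemble pure DOPC, the recordings need repeating in membranes of verified composition before chain packing is invoked.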